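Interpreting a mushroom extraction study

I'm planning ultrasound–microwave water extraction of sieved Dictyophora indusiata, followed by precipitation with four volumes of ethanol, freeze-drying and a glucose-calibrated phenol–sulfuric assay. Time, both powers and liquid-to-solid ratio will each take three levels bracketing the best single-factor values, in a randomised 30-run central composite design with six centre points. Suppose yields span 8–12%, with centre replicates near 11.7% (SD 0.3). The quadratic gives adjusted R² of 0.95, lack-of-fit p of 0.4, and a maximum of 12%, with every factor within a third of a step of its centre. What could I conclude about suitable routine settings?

The assay compares a mixed mushroom precipitate with pure glucose, and different sugars give different colour yields in phenol–sulfuric acid. A constant response factor would rescale every yield without moving the optimum. The error would fail to cancel only if extraction settings changed the sugar composition substantially. For glucan-rich material extracted in water over a limited range, such shifts are likely to alter the response by only a few percent, whereas the best yields are half as large again as the worst.

Recovery could also differ among runs. Harsh sonication or heating can shorten chains until they remain soluble in 80% ethanol, while small sugars can be trapped in the pellet. Loss of short chains is a real reduction in recoverable product, however, so it belongs in the optimisation. Most free sugar stays in the supernatant, and carryover would have to vary systematically by around a percentage point of yield to shift the choice materially. That is unlikely with consistent precipitation.

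The fitted surface is well supported. The four-point yield range greatly exceeds the replicate SD of 0.3, the adjusted R² is high, and there is no evident lack of fit. The maximum lies well inside the tested region, but its advantage over the centre is only 0.3 points, about one run's SD and comparable to the uncertainty in the centre mean, whose 95% interval is roughly 11.4–12.0%.

The centre settings are therefore suitable for routine use and should give about 11.7% yield, expressed as glucose-equivalent, ethanol-precipitable carbohydrate. They lie in a near-optimal region where small deviations cost little. The fitted optimum is equally reasonable, but any gain is small and not firmly established, so convenient settings at or near the centre can be adopted for this material and apparatus.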